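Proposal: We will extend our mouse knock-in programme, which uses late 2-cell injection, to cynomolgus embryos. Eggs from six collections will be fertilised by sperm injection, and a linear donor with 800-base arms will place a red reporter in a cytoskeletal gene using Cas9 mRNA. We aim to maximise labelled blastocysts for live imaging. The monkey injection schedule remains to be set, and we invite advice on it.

Review: The programme rests on a timing advantage found in a different species. Such advantages may depend on several cellular conditions coinciding, and neither copying the stage nor matching one developmental event ensures that they coincide again.

The authors may be tempted to keep 2-cell injection, or to move to four cells because monkeys activate their genome later. Either would probably leave them fewer embryos to image. Cleaving monkey embryos may lack the long G2 phase and open chromatin of mouse 2-cell embryos, although that explanation is untested.

The proposal should specify zygotes. On the limited evidence available, they give the highest cynomolgus knock-in rate, with two cells well behind and four cells last. Begin checking about six hours after sperm injection, and deliver 1–3 pl once two pronuclei are visible. Use Cas9 mRNA and donor at 100 ng/µl each and sgRNA at 50 ng/µl. For additional yield, curb competing end joining with CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each, confirming knockdown by quantitative RT-PCR.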